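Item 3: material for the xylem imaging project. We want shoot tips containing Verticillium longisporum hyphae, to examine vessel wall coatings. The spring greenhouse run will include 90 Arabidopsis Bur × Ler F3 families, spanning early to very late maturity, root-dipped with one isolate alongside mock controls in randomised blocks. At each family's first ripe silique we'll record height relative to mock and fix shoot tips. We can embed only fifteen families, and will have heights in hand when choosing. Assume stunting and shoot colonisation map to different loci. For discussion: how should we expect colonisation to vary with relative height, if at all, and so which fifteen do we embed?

Sampling at first ripe silique matches the families for developmental stage, but an early family and a very late one will reach it weeks apart. They will differ in time spent infected, in when the stem elongated relative to infection, and in the spring temperatures and day lengths they met. Randomised blocks handle bench position, a single isolate removes strain differences, and the mocks correct for inherent stature. None of those removes the difference in timing.

Separate loci make it tempting to expect no relationship between height and colonisation, and they do undercut the assumption that the shortest plants hold the most fungus. But two traits with different loci can still covary if both respond to maturity, which is segregating widely here.

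An early family may finish most of its elongation before disease can restrain it, while flowering and the onset of senescence favour the fungus spreading up the shoot. A late family spends longer as an infected rosette and may be badly stunted with little fungus at the tip. That would make colonisation rise with relative height, so choosing the most stunted families would select against the material you want. I lean towards that direction, but only modestly, because late families also give the fungus more time to climb, which could flatten or reverse the trend.

With the sign uncertain, choosing the tallest fifteen is a gamble too, and spreading the choice across heights could spend many blocks on empty vessels. Since fixed tips can wait, you can afford to select on the fungus itself.

At each harvest, I would take the stem segment immediately below the tip being fixed, surface-sterilise it and plate it, keeping track of which plant it came from. Once the late families have been scored, embed the fifteen with the most consistent Verticillium outgrowth, using tips from positive plants, whatever their height. If fewer than fifteen show outgrowth, embed only those.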